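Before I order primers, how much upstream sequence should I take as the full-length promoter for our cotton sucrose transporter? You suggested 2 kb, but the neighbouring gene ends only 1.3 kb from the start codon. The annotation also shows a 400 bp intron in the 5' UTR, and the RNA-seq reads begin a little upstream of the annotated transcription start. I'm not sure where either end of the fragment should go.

Take the roughly 1.3 kb from the end of the neighbouring gene to the base just before your ATG, including the whole 5' UTR and its intron. The 2 kb figure is only a rule of thumb, and here it would bring in part of another gene.

Ending at the ATG means you don't need to know the exact transcription start, and reads slightly upstream of an annotated start are common. Leader introns can strongly affect the level and pattern of expression, including in sucrose transporters, so keep both splice sites intact. Put the reporter ATG where the native one was, with no extra ATG in the junction.

The intron and UTR leave you with less than 900 bp upstream of the transcription start, which may well be enough. If that fragment proves weak or misses the native pattern, try a 2 kb version, since regulatory elements can lie within a neighbour. I'd order that forward primer now. For later deletions, count from where the reads begin, and make an intronless version only if you want to test the intron's contribution.

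If this is upland cotton, check the primers against both the A and D subgenomes and put the forward primer's 3' end on a difference between them. Amplify from your own cultivar with a proofreading polymerase and sequence the whole insert.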